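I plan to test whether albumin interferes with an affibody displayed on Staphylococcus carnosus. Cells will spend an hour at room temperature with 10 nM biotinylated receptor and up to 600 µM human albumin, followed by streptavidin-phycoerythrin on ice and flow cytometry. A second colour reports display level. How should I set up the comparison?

At the top of your range, one ingredient outnumbers the target sixty thousand to one. Anything so plentiful can shift a measurement through effects too feeble to notice in dilute solution. In chromatography meant to capture sugar-modified proteins, for instance, a salty loading buffer can make an acidic protein stick without its sugar, possibly by screening repulsion.

Albumin may likewise do more than compete. In staphylococcal display, hundreds of micromolar can brighten target binders while leaving non-binders at background. The evidence is thin and the cause unknown, but such a lift could cancel partial competition, and you would wrongly report no interference.

Negative controls miss this, so carry an unrelated binder of your receptor, with no albumin affinity, through the whole titration. Try 0, 10, 100, 300 and 600 µM at fixed target, including the parental scaffold and an irrelevant binder at each. Check that the display tag doesn't bind albumin. If the negatives stay flat and both binders rise together, report retained binding. If yours falls while the reference holds or rises, suspect competition.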